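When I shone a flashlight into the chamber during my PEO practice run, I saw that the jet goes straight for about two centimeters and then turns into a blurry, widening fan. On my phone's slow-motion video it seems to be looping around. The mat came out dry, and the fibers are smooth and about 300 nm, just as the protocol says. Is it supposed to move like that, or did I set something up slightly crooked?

Yes, it's supposed to move like that, and nothing you describe suggests a crooked setup. You saw the bending instability, usually called whipping, and a straight section of a couple of centimeters followed by a widening cone is typical for PEO.

The jet carries electric charge, so neighboring parts of it repel each other. Near the needle, tension in the liquid keeps it straight. As it thins, the repulsion wins, and any tiny sideways wobble grows into a spiral of widening loops. This happens even with perfect alignment. The loops move too fast for your eye to follow, so a single jet looks like a blurry fan, while your slow-motion video shows something closer to its real path.

That looping is also a large part of why your fibers came out well. It stretches the jet enormously and helps the solvent evaporate before landing, which is how liquid from a needle a fraction of a millimeter wide ends up as dry, 300 nm fibers.

Keep your settings as they are, and save the video with a note of the voltage, flow rate, gap, temperature and humidity. It will be a handy reference for a healthy jet when you move on to your real samples.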